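It is easy to read a small colony as a failed yeast CRISPR edit. With plasmids that use the GAL1 promoter twice, small colonies are actually the better bet. The large ones have probably recombined away the editing machinery and its cost. When an intended change hinders growth, the healthiest material may be the least representative.

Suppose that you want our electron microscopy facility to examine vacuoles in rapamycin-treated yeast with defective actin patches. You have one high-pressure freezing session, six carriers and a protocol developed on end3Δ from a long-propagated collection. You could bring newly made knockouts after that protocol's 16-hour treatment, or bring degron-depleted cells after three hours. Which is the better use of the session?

We would ask how much growth separated the original damage from the protocol's design. Every round lets cells that have eased the damage gain ground. Your collection strain resembles the large colony, although it keeps its deletion and has probably gained a suppressor. Trusting its endurance could leave you mistaking the vacuoles of dying cells for a specific phenotype.

Bring the depleted cells. Fresh end3Δ strains die extensively during 16 hours in rapamycin, and other severe actin-patch defects fare badly too. Tag End3 and its partner Pan1, add 250 µM auxin for 90 minutes, then give 200 ng/mL rapamycin. Keep the early endpoint, as acute inhibition can also kill overnight. Before booking, confirm protein loss and viability, and check that control vacuoles show the response you want by three hours.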